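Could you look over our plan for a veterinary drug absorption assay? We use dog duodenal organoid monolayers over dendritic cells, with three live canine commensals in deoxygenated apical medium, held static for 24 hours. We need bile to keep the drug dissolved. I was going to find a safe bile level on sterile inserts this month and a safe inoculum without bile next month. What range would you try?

Merge those experiments. Under apical hypoxia, bile and commensals may each ruin a monolayer that survives both together, so your separate screens could reject usable conditions. In the finished setup, cross 0, 2, 4 and 8 mM bile salts with and without your intended inoculum. Compare live/dead staining and Lucifer Yellow leakage in combined wells against hypoxic wells given neither. Choose the passing dose closest to the dog's fasted level, however bad the single additions look. This protection is not established for dogs, so confirm it in each line.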